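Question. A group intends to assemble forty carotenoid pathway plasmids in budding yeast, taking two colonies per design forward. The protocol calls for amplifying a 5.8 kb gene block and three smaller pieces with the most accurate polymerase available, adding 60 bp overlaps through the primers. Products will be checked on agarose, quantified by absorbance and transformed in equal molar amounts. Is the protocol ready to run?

Model answer. Neither quality check can separate the intended molecule from a slightly shorter relative. When species coincide on the only scale used, a mixture looks pure. Thus a single mass spectral peak, assigned one formula, may also hold unsuspected chlorine or phosphorus compounds.

Here the hidden relative would be a gene block without a complete overlap. Long amplicons probably can have this defect, though it is only a possibility for this block. The marker and origin could circularise without it, and sound designs might be discarded as colourless.

The protocol needs another step, because missing ends can spoil more assemblies than miscopied bases. Dilute each purified fragment and re-amplify it with 20-nucleotide primers matching the outer edges of its overlaps. Include a template-free blank and, if one exists, a finished plasmid. When the plasmid amplifies but a fragment doesn't, remake that fragment with another polymerase, even a somewhat less accurate one. Retest before transforming, and sequence plasmids kept for reuse.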